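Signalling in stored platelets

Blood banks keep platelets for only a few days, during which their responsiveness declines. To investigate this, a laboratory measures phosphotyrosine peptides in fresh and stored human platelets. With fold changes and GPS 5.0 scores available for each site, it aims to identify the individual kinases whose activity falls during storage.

Measure how much the predicted substrate sets overlap before fixing a threshold. At false-positive rates of 15%, 9% and 4%, count kinases whose intersection with another set is at least half their union. Choose the lowest count with adequate site coverage, starting from 15%. Tightening GPS 5.0 tyrosine predictions tends to make even distantly related kinases look alike, possibly because top scores gather on well-studied sites. Probe this unproven explanation by checking whether sites listed in more databases attract more kinases at 4%. Repeat for each predictor and kinase class, since tightening often helps elsewhere.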